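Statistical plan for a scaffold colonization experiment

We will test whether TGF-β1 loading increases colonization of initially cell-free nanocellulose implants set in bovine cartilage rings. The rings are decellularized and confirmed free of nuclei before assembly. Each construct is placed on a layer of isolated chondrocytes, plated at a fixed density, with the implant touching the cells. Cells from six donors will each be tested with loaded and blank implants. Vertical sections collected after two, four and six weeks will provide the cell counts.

Implant counts can mislead when living cartilage supplies the cells during prolonged culture. Its eroding surface appears to release chondrocytes, so a treatment that preserves the matrix may seem to recruit poorly. Laboratories have had mixed results on this point, and anyone extending this plan to living explants should check it by recording erosion beside the counts. Our rings are decellularized, however, and have no cells to release. All cells come from the plated layer, so we will compare counts directly, without adjusting for erosion.

1. Within each cell donor, constructs will be assigned randomly to treatment and harvest time. Rings from different joints will be distributed evenly between groups.

2. Three sections will be taken at preset positions through each implant, stained for nuclei and coded. Torn or folded sections will be replaced before the code is broken.

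3. A blinded reader will count cells on the implant and divide by the length of implant edge examined. Interior cells will be recorded separately. We expect few in either group, because the pores are smaller than chondrocytes.

4. Sections will be averaged to give one value per construct, since slices of one implant are not independent. Replicate constructs will then be averaged within donor, treatment and time.

5. The primary result will be the loaded minus blank difference at six weeks, paired by donor and reported with a 95% confidence interval. Earlier harvests will be plotted to describe the time course, with every donor shown.

6. Adjacent sections will be stained for collagens I and II, because chondrocytes that spread in culture can become fibroblast-like, and their presence alone does not establish repair.

A reliably higher count on loaded implants will be interpreted as increased colonization, and a lower count as reduced colonization. That outcome includes migration, attachment, survival and proliferation, which this experiment is not designed to separate.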